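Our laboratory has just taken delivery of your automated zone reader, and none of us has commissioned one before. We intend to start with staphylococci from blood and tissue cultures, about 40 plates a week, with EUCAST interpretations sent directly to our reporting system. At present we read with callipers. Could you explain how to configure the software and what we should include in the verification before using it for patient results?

Run the reader alongside your callipers for about four weeks, keeping automatic reporting off until verification is signed off. I don't know your model, so use the supplier's manual for menus and calibration.

Load the current EUCAST tables, then enter your disc panels, potencies and specimen codes. Map organisms to species, because cefoxitin breakpoints differ among staphylococci. Ensure I means "susceptible, increased exposure", flag areas of technical uncertainty, and enable the audit trail.

If you infer levofloxacin from the norfloxacin screen, add an exception for S. pettenkoferi, whose zones are normally so large that resistant isolates can still pass the 17 mm cutoff. Hold its levofloxacin result for an MIC when a passing zone is below roughly 30 mm. That trigger is unvalidated, so check it against your own MICs as isolates accumulate.

For verification, agree acceptance criteria beforehand. I would include the following:

- Read S. aureus ATCC 29213 on 20 days, expecting results within range and means within about 1 mm of target. Add NCTC 12493 for methicillin resistance.
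- Compare at least 50 isolates on the same plates, blinded, including MRSA, coagulase-negative species, inducible clindamycin resistance and borderline zones. Stored isolates can fill gaps.
- Aim for at least 95% category agreement, 90% of zones within 2 mm, and no unresolved false susceptibility. Remeasure discrepancies, then use MIC or mecA/mecC testing as appropriate.
- Have each operator read five plates three times to check reproducibility.
- Send dummy results through to the final report, including values at and just below each breakpoint.

Once live, review every image before release, particularly for D-zones, colonies within zones and S. aureus penicillin zone edges. Vancomycin still needs an MIC method. Keep the callipers for downtime, and recheck after software or breakpoint updates.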